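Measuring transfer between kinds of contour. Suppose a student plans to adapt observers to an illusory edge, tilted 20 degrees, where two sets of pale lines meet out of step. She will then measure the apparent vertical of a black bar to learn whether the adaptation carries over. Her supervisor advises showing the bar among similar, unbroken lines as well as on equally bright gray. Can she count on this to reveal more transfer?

Yes. Transfer to a black bar is greater among inducer-like lines than on gray of equal mean luminance, where it can be missed altogether. It still falls well short of the aftereffect of one bar on another.

She should copy the inducers' orientation, width, spacing and luminance, remove the offsets, and place the lines midway between the adaptor's line positions, with the bar on top. She should then run both backgrounds in counterbalanced blocks, subtract each one's own unadapted subjective vertical, and report the two aftereffects together, compared within observers.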